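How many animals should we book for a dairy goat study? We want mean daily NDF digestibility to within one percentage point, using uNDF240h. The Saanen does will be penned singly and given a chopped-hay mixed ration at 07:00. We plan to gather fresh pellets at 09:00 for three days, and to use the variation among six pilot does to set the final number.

Your calculation assumes that all the error is random, yet every observation is tied to one interval after a daily event. If that event sets up a rhythm, the animals will share an offset. It won't appear in their standard deviation, and adding animals will only tighten the interval around the wrong value.

Dairy cows on a dry ration fed each morning have such a rhythm, probably because meals and rumination move digesta unevenly. Their fecal uNDF240h and calculated fiber digestibility tend to be lowest 0–4 hours after feeding and near peak at 12. The bias is roughly one to three points, which would use up your whole tolerance. I suspect your two-hour samples would read low, but the cow evidence is thin and goats may differ.

Settle the hour before the head count. In cows, one sample at about 8 hours, or the average of 12 and 24, should approximate the daily mean, so treat 15:00 and the 19:00 plus 07:00 pair as candidates. Sample your pilot does every two hours around the clock for three days. Analyse the time points to draw the curve, and also pool equal dry weights into a composite for each doe. Compare each candidate with that composite, rejecting it if the within-doe differences consistently have one sign. Then calculate animal numbers from the variation under the schedule you keep.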